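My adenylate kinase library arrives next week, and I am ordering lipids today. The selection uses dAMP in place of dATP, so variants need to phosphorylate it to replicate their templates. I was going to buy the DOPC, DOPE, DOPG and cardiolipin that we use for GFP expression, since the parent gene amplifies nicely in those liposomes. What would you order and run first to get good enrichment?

Order cholesterol too, and start at 30 mol%, reducing the other lipids proportionally. Good amplification does not establish retention, and nucleotide products, although charged, may escape and support dead variants in other vesicles.

First, load parent and dead genes into different batches. After the final thaw, incubate them individually and mixed 1:1, with external DNase, and quantify each gene by qPCR. Greater dead-gene amplification in the mixture means cross-feeding. Run replicates with and without cholesterol, then choose the strongest enrichment with adequate yield. Expect partial protection, since 30% is a lightly tested starting value.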